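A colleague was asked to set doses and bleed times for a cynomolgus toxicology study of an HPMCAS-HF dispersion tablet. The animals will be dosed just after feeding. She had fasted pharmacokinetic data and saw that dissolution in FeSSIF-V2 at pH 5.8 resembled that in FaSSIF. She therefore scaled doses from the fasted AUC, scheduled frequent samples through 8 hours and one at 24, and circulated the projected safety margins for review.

These margins assume release that she has not established. After feeding, monkey intestinal pH may fall to 5.0–5.5, where HPMCAS-HF scarcely dissolves and retained drug can crystallize. She should repeat dissolution at pH 5.0, 5.5, 5.8 and 6.0, loading at least twice crystalline solubility, and examine the solids. Absent supersaturation at the acidic end, particularly with crystals, would warn that exposure could fall short and peak inside her sampling gap. That cannot supply a dose correction. She should first measure fed exposure through 48 hours, adding bleeds between 8 and 24.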